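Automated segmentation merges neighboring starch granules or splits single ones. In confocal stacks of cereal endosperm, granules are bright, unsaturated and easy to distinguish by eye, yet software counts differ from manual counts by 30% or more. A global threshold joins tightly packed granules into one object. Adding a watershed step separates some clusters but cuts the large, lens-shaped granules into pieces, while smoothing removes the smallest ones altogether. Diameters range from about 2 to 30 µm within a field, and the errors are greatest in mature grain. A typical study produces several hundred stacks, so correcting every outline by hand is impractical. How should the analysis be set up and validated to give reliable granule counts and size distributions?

Use a trained 3D instance segmentation model, such as Cellpose, and validate it against a small, manually annotated set. No single threshold, smoothing radius or watershed setting suits a 15-fold diameter range, whereas boundaries that are clear by eye can usually be learned. StarDist 3D is a good alternative for convex granules, but needs volumetric training labels.

Check sampling first. Pixels of about 0.2 to 0.3 µm and z steps of about 0.5 µm suit the smallest granules. Supply the correct voxel spacing, and analyze only depths where edges remain sharp.

Fine-tune a pretrained model by correcting its output on 20 to 40 cropped slices, including orthogonal views and plenty of mature grain. Label every granule in each crop, since omissions teach the model to ignore them. If one model misses either size extreme, run separate passes scaled for large and small granules, then merge them, discarding small detections that lie mostly inside large ones.

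If training is impractical, use the same two-pass approach with a marker-controlled watershed. Segment large granules first, suppressing surplus seeds with an h-maxima transform of the distance map, then mask them out and find small granules in the unsmoothed remainder.

For validation, annotate about ten subvolumes from grains excluded from training, covering every stage and genotype. Have two people label a subset to establish human agreement. Match objects at an intersection over union of 0.5, and report precision, recall, splits, merges and volume bias by size class and stage. Total counts alone mislead because splits and merges cancel. Reasonable targets are precision and recall above 0.9 and counts within 10%, with similar bias across groups.

Then freeze the settings, run the batch and inspect overlays from a random 5%. Report both number-weighted and volume-weighted distributions, with the grain or plant as the replicate. Use a counting frame with a guard zone, because simply discarding edge objects undercounts large granules.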